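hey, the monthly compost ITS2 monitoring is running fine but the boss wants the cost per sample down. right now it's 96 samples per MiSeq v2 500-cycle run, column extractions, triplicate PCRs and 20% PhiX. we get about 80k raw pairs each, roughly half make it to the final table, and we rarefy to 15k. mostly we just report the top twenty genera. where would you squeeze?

I'd drop the triplicate PCRs first, then put more samples on each run. A single 25 µL reaction is generally fine for the top twenty genera and cuts that step's reagents by two thirds.

Sequencing is probably the bigger saving. At 192 samples with 10% PhiX, expect about 22k final reads each, for half the run cost per sample. Some will miss 15k, so rarefy to 10k, which still gives about 100 reads for a genus at 1%. Lower PhiX in steps while watching quality, and check you have enough indexes. If you only have 96 samples a month, share a run or sequence every other month if reporting can wait. A Nano kit would be too shallow for 96.

Also see where half your reads go. Losses at filtering or merging can often be recovered by trimming primer read-through and replacing fixed truncation with sliding-window trimming before filtering (Trimmomatic, SLIDINGWINDOW:5:20), while dimers need a better bead cleanup. Quality can collapse mid-read in particular genera, such as Trichoderma, so recovering those reads may change your top twenty. Try it on an old run, check that long amplicons still merge, and reprocess earlier months if you adopt it.

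Leave the extractions until last, as compost humics punish cheap methods and a switch could shift your trends.

Before committing, halve an old run's raw reads and reanalyse it, then run 12 extracts with both single and triplicate PCRs. If the top genera move less than your usual replicate variation, switch.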